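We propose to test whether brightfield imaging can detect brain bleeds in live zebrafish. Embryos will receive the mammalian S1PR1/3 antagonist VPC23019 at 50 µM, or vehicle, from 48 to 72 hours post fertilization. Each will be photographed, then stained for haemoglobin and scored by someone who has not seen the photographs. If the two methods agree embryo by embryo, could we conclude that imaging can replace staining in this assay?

Scorer bias would be the usual objection, but the stains are read blind.

The compound does carry a description earned in other animals, and such descriptions can mislead, possibly because receptors or uptake differ. Indeed, at this dose in zebrafish it appears to block S1pr2 and S1pr5a as well as S1pr1 and S1pr3a. Blaming the bleeding on a particular subtype would require overexpression rescue tests and genetic confirmation.

This proposal, though, compares two ways of seeing the same bleed, and their agreement holds whichever receptors caused it. Given a good number of embryos with and without bleeds, the conclusion would stand. I recommend running it as written.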